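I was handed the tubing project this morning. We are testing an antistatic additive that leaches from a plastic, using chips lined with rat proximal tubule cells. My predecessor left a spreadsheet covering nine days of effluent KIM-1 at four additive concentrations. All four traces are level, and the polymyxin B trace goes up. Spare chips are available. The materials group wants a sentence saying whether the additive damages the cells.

KIM-1 release depends on expression and shedding, which injury does not always trigger. Human chips can show nothing at ten times a cell-killing dose while still responding to polymyxin. That evidence is slim, and I cannot assume rat cells are exempt.

I will repeat all nine days with controls, stain for live cells, dead cells and nuclei inside the chips, and compare dead fractions at every dose, treating chips as replicates. I also need LC–MS/MS on feed, effluent and lysates, since the device might absorb the additive. For now, my sentence is that injury remains undetermined.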